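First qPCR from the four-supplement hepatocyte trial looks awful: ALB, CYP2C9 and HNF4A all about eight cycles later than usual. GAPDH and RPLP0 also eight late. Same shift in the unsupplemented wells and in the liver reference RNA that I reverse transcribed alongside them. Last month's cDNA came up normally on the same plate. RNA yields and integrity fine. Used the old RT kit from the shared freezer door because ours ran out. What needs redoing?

Redo just the reverse transcription and qPCR, using the same RNA and a fresh kit. The cultures and extractions shouldn't need repeating. The reference RNA shifted with your samples while the old cDNA amplified normally, which points squarely to the RT step. Eight cycles means roughly 250-fold less template, most likely because the enzyme deteriorated in the freezer door. A master mix omission or wrong incubation program comes next, so check that kit's protocol, especially whether primers are added separately.

Before committing all the samples, reverse transcribe the liver reference and one trial RNA with a new or borrowed working kit, at your usual input and with a no-RT control. Run RPLP0 and ALB beside last month's cDNA. If the reference returns to within about a cycle of normal, do the whole set with one master mix. If it's still late, check the cycler program, replace the water and any shared DNase reagents, and recheck the integrity of the RNA aliquots you actually used.

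Don't try to rescue this run by normalizing to the housekeepers, since such inefficient RT may not affect all transcripts equally. Keep the RNA at −80 °C meanwhile, and flag the old kit so nobody else uses it.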